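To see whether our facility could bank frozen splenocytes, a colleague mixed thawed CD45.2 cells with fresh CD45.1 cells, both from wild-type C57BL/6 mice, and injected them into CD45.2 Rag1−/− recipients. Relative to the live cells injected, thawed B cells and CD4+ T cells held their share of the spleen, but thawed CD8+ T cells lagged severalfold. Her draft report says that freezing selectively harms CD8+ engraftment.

Freezing may be blameless. In these recipients, congenic background alone can leave CD45.2 CD8+ cells two- to tenfold behind while sparing both other lineages. This is not widely replicated, so she should measure it here. She needs to repeat the experiment with a parallel group receiving fresh cells from both strains, using the same competitors, host colony, sex, dose and endpoint. She should then calculate log2[(recovered CD45.2/CD45.1)/(injected CD45.2/CD45.1)] for each mouse's CD8+ cells. Only the difference between the thawed and fresh groups' means, reported with its confidence interval, estimates damage from freezing.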